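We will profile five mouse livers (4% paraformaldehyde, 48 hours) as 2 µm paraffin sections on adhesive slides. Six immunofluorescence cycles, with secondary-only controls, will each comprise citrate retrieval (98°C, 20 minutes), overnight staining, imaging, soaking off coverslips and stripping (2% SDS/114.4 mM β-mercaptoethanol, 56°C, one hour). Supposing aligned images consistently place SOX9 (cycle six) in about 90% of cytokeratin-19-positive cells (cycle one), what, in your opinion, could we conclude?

The two markers are imaged five stripping rounds apart, so the comparison depends on the same cells staying in place through repeated heating, detergent and coverslip removal. Lifting or distortion could break that correspondence.

Here, however, thin, well-fixed sections on adhesive slides favour retention, and the result itself argues against serious damage. Bile ducts occupy a very small fraction of the liver, so lost or displaced tissue would lower the match between the markers. It would not consistently place SOX9-positive nuclei inside nine of ten cytokeratin-19-positive cells across five animals. Residual first-cycle antibody is also a poor explanation, because cytokeratin is cytoplasmic whereas SOX9 is nuclear, and the secondary-only controls would reveal carryover.

You could conclude that about 90% of cytokeratin-19-positive cells in these livers have detectable SOX9, as expected for biliary epithelium, and that the tissue remained well enough aligned for this comparison. The remaining tenth need not be truly negative, since a 2 µm section will sometimes include a cell's cytoplasm while missing its nucleus.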